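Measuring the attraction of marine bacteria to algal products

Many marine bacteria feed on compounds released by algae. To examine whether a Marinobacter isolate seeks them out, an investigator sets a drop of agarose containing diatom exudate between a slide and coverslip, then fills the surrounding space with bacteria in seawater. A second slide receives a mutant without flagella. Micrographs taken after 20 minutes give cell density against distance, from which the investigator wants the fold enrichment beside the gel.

Such profiles arise from loading as well as behaviour. Incoming seawater probably leaves a stagnant, cell-free layer against the gel. Crossing width w takes roughly w²/(2D), where D is the effective diffusion coefficient. For 50 µm, that means seconds for swimmers but nearly two hours for non-swimmers. Expect the mutant to show a gap and then a plateau, so dividing by it inflates enrichment. Instead, scale each profile to its distant plateau and divide by that of swimmers around a seawater-only plug, imaged at the same time. The mechanism is untested, so check whether inert beads also leave a gap.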